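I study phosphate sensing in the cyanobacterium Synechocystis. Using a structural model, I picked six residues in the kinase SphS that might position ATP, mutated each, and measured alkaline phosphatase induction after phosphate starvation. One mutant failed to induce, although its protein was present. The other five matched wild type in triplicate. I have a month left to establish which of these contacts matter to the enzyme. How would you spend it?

Your signal arises at the end of a chain: SphS phosphorylates itself, passes the phosphate to SphR, and SphR activates transcription. Once a later step is saturated, extra kinase activity adds nothing, so an enzyme with a serious defect can give ordinary induction. More starvation experiments would leave that possibility open.

Spend the month on purified protein, beginning with the five apparently normal variants. Include wild type and, as a blank, a version whose phosphoaccepting histidine is replaced with alanine. Give equal amounts [γ-32P]ATP and stop the reactions at several times within the wild type's linear phase. After SDS-PAGE, read incorporation by autoradiography and loading by Coomassie. From at least three repeats, calculate:

Relative activity = mutant slope / wild-type slope, using background-subtracted label per protein against time.

Choose a threshold beyond the variation between wild-type batches, such as half. A confidence interval wholly below it means the residue matters even though induction was normal, while one crossing it leaves the question open. Describe any normally inducing variant you cannot purify as sufficient for induction, with its kinase contribution undetermined.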